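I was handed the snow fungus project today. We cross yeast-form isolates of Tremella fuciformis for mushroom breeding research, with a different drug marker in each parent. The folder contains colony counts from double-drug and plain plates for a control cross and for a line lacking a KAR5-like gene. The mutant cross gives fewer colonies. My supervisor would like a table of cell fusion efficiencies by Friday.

The missing gene probably acts in nuclear fusion, which comes after the event I am supposed to quantify. My counts combine cell fusion with subsequent growth, so I cannot call them fusion efficiencies.

Wouldn't a dikaryon grow anyway? It might if nuclei normally fuse late. But Cryptococcus deneoformans makes dikaryons too, and with its often early karyogamy, a single kar5 parent costs around 70% of colonies while cells fuse normally. The timing explanation rests on only two species, so I should check my isolates with two nuclear colors, requiring both in one nucleus.

Above all, I need a readout that requires no growth. I will label one parent's cytoplasm and score transfer in about 100 joined pairs each from control, one-mutant and two-mutant crosses. Fused fractions relative to control give F. Dilution-corrected double-drug counts over plain-plate counts, again relative to control, give R.

Friday's fusion column gets F. If pairing rates match, I can add R/F as inferred outgrowth, though I must watch individual products before saying that they die.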